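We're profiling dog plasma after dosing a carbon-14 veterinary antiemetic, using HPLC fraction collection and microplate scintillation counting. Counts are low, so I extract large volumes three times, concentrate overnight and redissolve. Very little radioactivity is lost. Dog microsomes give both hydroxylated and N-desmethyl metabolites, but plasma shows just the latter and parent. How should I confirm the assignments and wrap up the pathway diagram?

The natural first move is LC-MS of your concentrate, but that only identifies what survived the night. Whatever the detector, a long workup can turn an N-hydroxymethyl metabolite into the N-desmethyl compound while conserving the counts.

Before drawing the diagram, go back to untouched frozen plasma from the same time points. Give it a single cold protein precipitation with no concentration step, and run it straight away by high-resolution LC-MS next to the concentrate. Search for all known metabolites and their breakdown products, especially at +15.995 and −14.016 Da from parent. Verify retention and fragmentation, then compare signals relative to parent.

If the hydroxylated compound appears only with the short preparation, include it as circulating but unquantified, and note that the N-desmethyl counts may cover both. Measuring it will take a calibrated assay that keeps it stable.

This concern rests on limited evidence. You can check conversion for your drug by spiking microsomal incubate into blank dog plasma and processing it by each route.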